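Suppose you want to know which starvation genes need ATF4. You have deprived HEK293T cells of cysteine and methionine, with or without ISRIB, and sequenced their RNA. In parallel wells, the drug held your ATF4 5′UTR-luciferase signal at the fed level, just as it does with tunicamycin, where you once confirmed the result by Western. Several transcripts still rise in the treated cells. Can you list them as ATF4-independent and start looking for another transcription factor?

You cannot yet, because those cells may still contain induced ATF4. This starvation turns the reporter on weakly, and ISRIB can erase that signal while only partly reducing the real protein. Your tunicamycin check does not transfer. So blot ATF4 at the RNA harvest time in fed, starved, and starved plus ISRIB cells. Divide the drop caused by ISRIB by the rise caused by starvation. If that fraction falls clearly short of one, the remaining ATF4 could be driving your transcripts, however flat the luciferase looks.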